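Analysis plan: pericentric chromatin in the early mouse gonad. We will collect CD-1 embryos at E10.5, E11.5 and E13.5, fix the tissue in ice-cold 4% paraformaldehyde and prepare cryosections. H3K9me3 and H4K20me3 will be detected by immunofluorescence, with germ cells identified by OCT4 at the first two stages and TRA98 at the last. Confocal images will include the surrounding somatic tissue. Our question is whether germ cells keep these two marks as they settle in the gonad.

The usual analysis scores dark germ cells as negative whenever adjacent somatic cells are bright. That control is inadequate, because standard fixation can produce a false absence confined to germ cells, particularly at E11.5.

Our primary sections will therefore be washed in PBS and post-fixed for 30 minutes at 37 °C, for which we have chosen 4% paraformaldehyde. We will omit antigen retrieval. Adjacent sections will receive only ten minutes at room temperature to expose any dependence on fixation, as the existing section evidence is sparse. Fresh littermate tissue will supply drying-down nuclear spreads.

With acquisition settings held constant, we will calculate the ratio of germ cell to somatic mean intensity, both for entire nuclei and for above-background regions overlapping dense DAPI. Small or faint DAPI foci will not count as heterochromatin loss, since germ cell pericentromeres are less clustered.

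A mark will be declared lost only when it is missing from both fully post-fixed sections and spreads. At E11.5 we anticipate modestly lower H3K9me3 and distinctly lower, yet detectable, H4K20me3.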